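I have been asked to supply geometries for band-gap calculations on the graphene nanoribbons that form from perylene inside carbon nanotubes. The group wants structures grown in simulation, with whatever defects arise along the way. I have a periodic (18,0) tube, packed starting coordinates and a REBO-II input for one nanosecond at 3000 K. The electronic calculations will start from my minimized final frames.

First I will raise the attractive C–H exponent from 1.4344 to 1.54 Å⁻¹, giving a bond of about 3.8 eV. Standard bonds hold hydrogen too tightly for fusion, but weakening them much further strips the edges, and I could end up supplying cages for the band-gap work. All hydrogen stays in the cell so that it can reattach. Because the window is narrow, I will scan 1.50–1.57 in steps of 0.01 and pass on only flat, hexagon-rich products with roughly 0.3 bound hydrogens per guest carbon, labeled as coming from a tuned potential.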